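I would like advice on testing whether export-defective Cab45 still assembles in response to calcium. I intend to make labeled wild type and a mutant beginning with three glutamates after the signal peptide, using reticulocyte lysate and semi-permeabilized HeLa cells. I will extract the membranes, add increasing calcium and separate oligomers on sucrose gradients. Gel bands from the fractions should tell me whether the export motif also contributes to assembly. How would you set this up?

A Cab45 band can lack its N-glycan even when the sequon is untouched. With semi-permeabilized human cells, your substitution produces just that: a cleaved, unglycosylated protein that runs ahead of wild type. Any difference on your gradients could therefore come from the sugar or from the motif. The effect has not been consistent between laboratories, and certain acidic mutants are glycosylated normally, so spend one gel on your own material first.

Prepare protease-protected samples of both proteins, quench the protease, and load mock-treated and PNGase F-treated portions in adjacent lanes. A drop in wild type shows that the enzyme worked. An equal drop in the mutant clears your present pair for use. Little or no drop, with both digests finishing at the same height, shows that the mutant is cleaved but missing its glycan.

Unless the drops match, mutate the acceptor asparagine to glutamine in both constructs. Confirm that the glycan-free protein with the native motif still responds to calcium, then compare its oligomer fraction with the glycan-free mutant's at each concentration.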